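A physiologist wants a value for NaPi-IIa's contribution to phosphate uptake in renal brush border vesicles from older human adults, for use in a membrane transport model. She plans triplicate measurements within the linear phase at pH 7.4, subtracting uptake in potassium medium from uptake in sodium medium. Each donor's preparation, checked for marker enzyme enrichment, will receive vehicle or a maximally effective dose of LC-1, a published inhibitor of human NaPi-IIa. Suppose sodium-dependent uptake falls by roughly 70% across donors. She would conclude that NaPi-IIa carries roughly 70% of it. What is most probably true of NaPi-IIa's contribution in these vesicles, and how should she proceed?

The transport measurement looks sound to me. Initial rates avoid the overshoot, potassium subtraction removes diffusion and sodium-independent binding, and pairing within donors controls for preparation quality. Vesicles also lack the machinery for regulated transporter retrieval, so trafficking should not confuse the result.

The harder step is equating inhibitor-sensitive uptake with NaPi-IIa uptake. These membranes also contain NaPi-IIc and probably some PiT-2, and both survive the potassium subtraction. Being a published inhibitor of human NaPi-IIa establishes that LC-1 hits that protein, but does not establish that it spares the others. NaPi-IIc is a close relative, and a maximally effective dose is where any selectivity is most likely to disappear. I cannot vouch for a selective window for LC-1.

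Could NaPi-IIc be too minor in older adults to matter? In rodents it is most important around weaning, and NaPi-IIa dominates later, which makes 70% sound reassuringly familiar. But humans lacking NaPi-IIc develop phosphate wasting that can persist into adulthood, so I cannot dismiss it on age. Incomplete inhibition would bias the estimate the other way, although a saturating dose makes that less likely. Agreement across donors does not help, because cross-inhibition would recur in every preparation.

I therefore think NaPi-IIa most probably carries less than 70%, with the measured fall including NaPi-IIc. I am moderately confident of the direction, but cannot infer the size of the gap. She should treat 70% as the LC-1-sensitive fraction and a provisional upper bound. For the model, she should repeat the paired assay with a NaPi-IIa-selective inhibitor such as PF-06869206, at a concentration she has confirmed blocks human NaPi-IIa while sparing NaPi-IIc and PiT-2 under her assay conditions.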